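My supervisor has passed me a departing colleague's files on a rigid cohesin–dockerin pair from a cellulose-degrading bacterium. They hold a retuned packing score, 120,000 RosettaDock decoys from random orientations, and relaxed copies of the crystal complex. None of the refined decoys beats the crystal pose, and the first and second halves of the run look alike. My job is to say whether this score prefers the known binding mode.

What could those searches actually reach? Each stayed near its start, so both halves may have missed the same deeper funnel, and extra polishing won't find it. I need rigid-body replica exchange at low resolution, with hot replicas releasing the partners and cold ones settling them. I'll run four independent three-temperature simulations, drop the hottest level and interchain scores above +10, and refine all the rest exactly like the native. Only repeated rebinding, agreement between runs and a clearly lowest native basin will earn my provisional yes.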